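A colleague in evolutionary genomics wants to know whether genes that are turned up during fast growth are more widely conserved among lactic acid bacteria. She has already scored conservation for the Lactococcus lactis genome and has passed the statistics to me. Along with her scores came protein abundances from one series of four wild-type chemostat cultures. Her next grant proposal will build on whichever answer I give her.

Everything rests on knowing which genes really rise with growth. Four cultures from one laboratory could misassign many directions, erasing or inverting the link with conservation. I should first collect all comparable steady-state series whose growth rates differ at least twofold. Each gets its own regression of log copy fraction on growth rate, and each gene gets the inverse-variance weighted mean of its slopes. I'll correlate those means with conservation, then repeat using progressively larger random samples of conditions. Without a plateau, I'll tell her we probably underestimate the link.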